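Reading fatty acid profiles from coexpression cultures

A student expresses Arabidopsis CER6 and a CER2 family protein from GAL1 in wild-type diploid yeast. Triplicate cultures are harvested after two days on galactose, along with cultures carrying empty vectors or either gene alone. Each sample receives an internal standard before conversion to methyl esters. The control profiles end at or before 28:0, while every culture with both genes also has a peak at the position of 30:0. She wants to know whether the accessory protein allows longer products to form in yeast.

The ordinary comparison with controls answers this question. Galactose induction becomes a concern when a pair makes more of the existing fatty acids but no longer ones. That outcome can conceal extension, particularly with maize proteins, and calls for a repeat with the constitutive GPD promoter in glucose for 72 hours. Here the longer product is already visible. The conditions have revealed the activity in question, so the student can analyze the samples she has.

1. Identify the new peak by matching its retention time and mass spectrum to an authentic 30:0 methyl ester standard.
2. Inspect an extraction blank and a solvent injection to exclude contamination and carryover.
3. Dilute the standard to establish the detection limit, and check that comparable amounts of material were analyzed for every culture. Absence from a control is meaningful only if a small peak could have been seen.
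4. Calculate each amount as the analyte peak area divided by the internal standard area, multiplied by the amount of standard added. Correct for detector response and divide by dry cell mass.
5. Report total very long chain fatty acids and the longest product separately, showing the variation among replicates.
6. Conclude that extension is supported if the pair consistently makes 30:0 and every control lacks it. Confirm this in a second diploid strain, using the same induction protocol.

The report should name the promoter, medium, culture time and host. It can state that the accessory protein enables production of 30:0 with CER6 in this system, although it should not present 30 carbons as the greatest length the pair could ever reach. Because yeast supplies the other elongase components, the result establishes neither direct binding nor the mechanism in plants. Conclusions about the protein's role in the plant should be checked with mutants or complementation.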